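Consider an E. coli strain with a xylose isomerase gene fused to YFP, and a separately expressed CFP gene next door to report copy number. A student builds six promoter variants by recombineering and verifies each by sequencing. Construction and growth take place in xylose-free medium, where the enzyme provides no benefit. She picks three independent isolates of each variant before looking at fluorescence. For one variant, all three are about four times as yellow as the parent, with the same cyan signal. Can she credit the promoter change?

Yes, she can. Let us recall when a steady cyan signal would deserve suspicion. If you select cells for making more enzyme, you enrich any event that supplies it. That includes a duplication that takes in the enzyme gene and stops short of CFP, which contributes nothing to growth. Such duplications can form without flanking repeats, so after that kind of selection you would count copies of the enzyme gene itself by qPCR.

Now look at how these cells were handled. They never met xylose, more enzyme gave them no advantage, and nobody chose them for being bright. Nothing enriched a rare duplication. The student put a known change into the parent and saw the same effect in independent isolates, which is just how we would confirm a promoter mutation anyway.

So she proceeds in the ordinary way. She subtracts the background of nonfluorescent cells, divides each variant's yellow signal per cell by the parent's under matched growth conditions, and reports a roughly fourfold promoter effect, with the spread among isolates.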